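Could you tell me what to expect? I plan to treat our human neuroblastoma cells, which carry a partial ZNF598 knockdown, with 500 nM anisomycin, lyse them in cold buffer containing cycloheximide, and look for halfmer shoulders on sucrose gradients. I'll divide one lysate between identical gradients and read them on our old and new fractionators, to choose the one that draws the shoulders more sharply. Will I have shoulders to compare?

Many people would worry about ribosomes running off during lysis, but your cold cycloheximide buffer takes care of that.

More interesting is that you're watching one position in a separation, where particles of different origins can accumulate. That misleads whenever the whole signal is credited to one process. Halfmers, which are mRNAs carrying ribosomes plus an extra 40S subunit, are a case in point. Anisomycin produces them even without ZNF598, possibly from queued initiation complexes, so they understate its inhibition. Measuring that requires the shift from polysomes into 60S and 80S.

You, however, are comparing instruments on a single lysate. Your shoulders may well have mixed origins, but both machines receive the same mixture. Expect halfmers despite the knockdown. Load equal amounts, spin the tubes together, and choose the fractionator that separates the shoulders more cleanly from their neighbouring peaks.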